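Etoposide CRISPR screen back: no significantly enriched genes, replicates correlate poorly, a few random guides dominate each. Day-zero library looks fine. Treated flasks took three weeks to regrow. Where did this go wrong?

Your etoposide selection was almost certainly too harsh. Three weeks of regrowth and different dominant guides in each replicate suggest that a few chance survivors repopulated the flasks. Check the untreated endpoint, if you have one: if it also lost diversity, fix your passaging coverage or genomic DNA input too.

For the repeat:

1. Titrate etoposide in your Cas9 cells at screening density, aiming for about 50 to 70% killing and recovery within a week.
2. Give two or three pulses, maintaining at least 500 surviving cells per guide.
3. Harvest alongside vehicle controls, and amplify enough DNA to preserve coverage (about 6.6 µg per million diploid cells).

TOP2A guides should enrich, so pilot your dose with one against a nontargeting control. Deeper sequencing won't rescue the current samples.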